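Can a test be biased when everything in it is treated alike? The repair enzyme APE1 seems almost unable to cut DNA where a peptide occupies the site of a missing base. Lower the magnesium and pH of its usual buffer, however, and slow cutting appears. The preference remains unexplained.

In computational neuroscience, real grid cells show a clearer ring-shaped surface of activity than non-oscillating simulations when the most active instants are analysed. Random instants reverse the order, probably because high activity marks reliable signal in the recordings and noise in the models. The mechanisms differ, but both verdicts depend on a setting that nobody meant to test.

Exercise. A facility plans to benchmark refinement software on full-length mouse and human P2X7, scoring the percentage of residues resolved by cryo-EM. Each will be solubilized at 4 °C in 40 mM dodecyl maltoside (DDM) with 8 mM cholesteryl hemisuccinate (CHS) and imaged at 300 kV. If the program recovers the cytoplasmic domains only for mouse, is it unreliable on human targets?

Solution. The benchmark assumes that one recipe makes equally good specimens from different proteins. Wherever requirements differ, the worse-served specimen starts behind. Here the detergent mixture acts like the enzyme's buffer or the rule for picking instants, and it lowers the human score. The program would be faulted for missing features that the sample failed to preserve in ordered form. Unlike the neuronal case, this calls for new material as well as reanalysis.

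Human P2X7 has a higher CHS requirement than mouse. Undersupplied, it keeps its extracellular and transmembrane density but loses some or all of the cytoplasmic part. Prepare the human specimen with 40 mM DDM and about 17 mM CHS, using 1.02 g DDM and 517 mg CHS Tris salt per 50 mL. Confirm a complete 3D class with established software before scoring the new program.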